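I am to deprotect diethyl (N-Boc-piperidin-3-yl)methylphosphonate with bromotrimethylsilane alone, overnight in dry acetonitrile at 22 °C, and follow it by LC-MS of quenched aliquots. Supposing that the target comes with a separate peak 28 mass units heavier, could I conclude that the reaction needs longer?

That reading assumes that my conditions can only do one thing. Reactive conditions often create relatives of a molecule which resemble forms already expected. Sugar-bearing peptides, for instance, shed sugars in a mass spectrometer's source, probably during spraying and drying, and get counted as naturally smaller forms.

My expected relative is the monoethyl ester. But cleavage releases ethyl bromide, which can alkylate the freed amine even without heat or base, and that product has the same mass. Waiting could just cost me more target.

So mass won't decide it. I'll desalt and look at the methylene protons, near 3.9 ppm for O-ethyl and 3.2 for N-ethyl. To prevent alkylation, I'll put 3-mercaptopropyl silica and triethylamine in from the start, trying three to four equivalents each of thiol and base on a small portion.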